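The signalling lipid PIP2 usually leaves the mass spectrometry lab as a ratio, divided by its precursor, PI, to allow for cell numbers. But knock down the enzymes that make PIP2 and, for reasons unknown, PI can fall too. A real loss then vanishes. Corrections of this sort work only while the experiment leaves the correcting quantity alone.

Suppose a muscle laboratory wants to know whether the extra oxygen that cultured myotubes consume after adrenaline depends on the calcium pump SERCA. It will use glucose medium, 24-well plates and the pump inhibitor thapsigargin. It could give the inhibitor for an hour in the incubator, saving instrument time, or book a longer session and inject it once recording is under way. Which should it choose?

The word "extra" implies a resting level, and on the shorter schedule that level is seen only after treatment. Resting respiration is this laboratory's PI. It is subtracted, where PI is a divisor, but any movement in it still gets reported as a change in something else.

The lipid story cannot tell us the direction. That hint comes from brown fat cells lacking the heat-producing protein UCP1, where thapsigargin can raise resting oxygen use and leave the stimulated peak intact. The narrowed gap looks like dependence on the pump. Muscle may behave differently, and the longer session would show whether it does.

Book that session. Lipid analysts can struggle to find a replacement reference, but here one costs only a few early readings. Record before the drug, for an hour after drug or vehicle, and through the adrenaline peak. Subtracting inhibitor-only wells is no substitute. Credit the pump only if healthy treated cells rise less than controls from their pre-drug level.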